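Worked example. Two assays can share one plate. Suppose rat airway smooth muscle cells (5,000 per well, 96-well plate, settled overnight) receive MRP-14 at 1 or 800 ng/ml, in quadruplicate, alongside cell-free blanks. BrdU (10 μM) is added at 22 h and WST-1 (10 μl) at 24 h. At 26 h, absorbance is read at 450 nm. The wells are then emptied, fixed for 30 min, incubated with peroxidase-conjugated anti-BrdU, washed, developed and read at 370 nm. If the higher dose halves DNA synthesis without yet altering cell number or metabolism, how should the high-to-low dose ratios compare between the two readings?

The two readings measure different things. WST-1 reports the reducing activity of all viable cells between 24 and 26 h, while the antibody reports BrdU incorporated into DNA between 22 and 26 h. A fall in DNA synthesis can precede any appreciable change in cell number, so the readings need not move together. The question is whether sharing the wells distorts either one.

The first possibility is that WST-1 colour carries into the BrdU reading, adding a similar signal at both doses and pulling the ratio towards one. To shift it from 0.5 to 0.6, the residue would have to equal a quarter of the true low-dose signal. However, WST-1 forms a water-soluble formazan in the medium, which leaves when the wells are emptied. Fixation, antibody incubation and washing remove the remaining traces before the peroxidase substrate is developed, so carryover on that scale is implausible.

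The second possibility is that one reagent disturbs the process measured by the other. Four hours of 10 μM BrdU is a standard pulse and should have little effect on reducing activity. WST-1 and its electron mediator might slightly slow DNA synthesis, but they are present for only half the labelling period and equally at both doses. A shared proportional effect cancels in the ratio, and nothing here suggests a large dose-dependent one.

After subtraction of each assay's cell-free blank, and with both signals in their linear ranges, the high-to-low dose ratio should be about 1.0 for WST-1 at 450 nm and about 0.5 for BrdU at 370 nm. The BrdU ratio is therefore about half the WST-1 ratio, correctly showing reduced DNA synthesis in a population whose size and metabolism have not yet changed.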